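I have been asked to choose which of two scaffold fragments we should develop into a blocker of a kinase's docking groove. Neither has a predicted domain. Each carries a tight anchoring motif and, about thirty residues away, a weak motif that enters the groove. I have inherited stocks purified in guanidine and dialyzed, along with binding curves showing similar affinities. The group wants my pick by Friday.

I cannot choose from these curves. Guanidine may have erased local structure that lets both motifs bind together, and dialysis may not have restored it. The anchor would still hold, concealing a mostly empty groove. I will remake both fragments cold, without denaturant, and rank them by displacement of a groove-specific fluorescent probe. A competition constant near the overall dissociation constant will indicate good cooperation. The evidence for such damage comes from one protein pair, so I will run the old stocks alongside to see whether it happened here.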